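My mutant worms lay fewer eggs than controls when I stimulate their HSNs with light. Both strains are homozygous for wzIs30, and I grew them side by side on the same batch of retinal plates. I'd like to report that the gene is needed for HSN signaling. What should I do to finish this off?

Repeat the comparison in wzIs30 heterozygotes first. A double dose derails HSN development in some worms, and your mutant could be more sensitive than your control, however carefully you matched their plates. Malformed neurons could then explain the missing eggs.

Cross males from each strain to hermaphrodites of the same genotype minus the transgene. Test the YFP-positive daughters, making fresh crosses each time. Examine HSN cell bodies, processes and vulval synapses in both groups. The damage is poorly quantified, so looking matters. A deficit that persists with normal anatomy supports your signaling claim.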